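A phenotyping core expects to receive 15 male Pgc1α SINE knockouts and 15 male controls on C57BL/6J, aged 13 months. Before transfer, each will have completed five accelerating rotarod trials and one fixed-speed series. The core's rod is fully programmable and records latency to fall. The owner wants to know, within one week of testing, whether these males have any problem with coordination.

**1. What would most people try first, and what would it show?**

Most would run the standard accelerating rod, from 3 to 30 rpm over 5 minutes, and then try high fixed speeds if nothing appeared. Both can be expected to show no difference. Males of this line are not impaired on the standard accelerating test even when new to it. Fixed speeds of 20 to 32 rpm do expose a deficit in 4- to 6-month-old knockouts with no known training, but older, experienced ones match equally practised controls at every speed. Stopping there would give impaired mice a clean report.

**2. How should the core spend the week?**

The essential session is on a rapidly reversing rod, where experienced knockouts over a year old are impaired. Program 10 rpm with a change of direction about every 15 seconds. Give each male two trials, ending each at a fall or after 5 minutes, and compare latencies between genotypes. Two trials are enough.

Obtain the owner's records of earlier protocols, trial counts and ages, and confirm that reversal is new to the mice. Then use the other days to repeat the familiar tests, so that all the tasks are compared at one age. For the fixed-speed series, begin with two trials rising from 0 to 10 rpm, and continue with pairs at 16, 20, 24, 28 and 32 rpm. Cap these at 60 seconds and rest the mice for at least 5 minutes between them.

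**3. If only the reversing rod separates the groups, what should the owner be told?**

The owner should hear that the males have a motor deficit whose detection depends on the task. The core should not say that training caused the normal scores. Acquired skill is plausible, but differences in age, site or handling between cohorts have not been excluded. Its report should state that the knockouts are impaired on the reversing rod, and list the two null results together with the animals' earlier rotarod sessions.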